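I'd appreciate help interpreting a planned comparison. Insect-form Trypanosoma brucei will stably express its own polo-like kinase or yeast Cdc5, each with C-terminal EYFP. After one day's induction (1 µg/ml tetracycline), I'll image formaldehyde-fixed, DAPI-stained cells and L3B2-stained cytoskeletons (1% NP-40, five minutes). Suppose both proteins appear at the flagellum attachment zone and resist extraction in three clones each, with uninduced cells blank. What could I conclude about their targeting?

I first wonder whether EYFP, adding 27 kDa to kinases of roughly 80 to 90 kDa, could inactivate them. It sits at the opposite end of the sequence from the catalytic domain, and polo-like kinases dock largely through their polo boxes. A harmful tag would more readily spoil targeting than give two proteins the same new address, so activity isn't essential to this conclusion.

Could overexpression mislead me? A day is roughly two generations, enough to fill binding sites, but the surplus should mostly be diffuse. Once detergent opens a cell a few micrometres wide, free protein escapes in seconds, against the 300 seconds allowed. Localized signal both before and after extraction therefore argues for real association. Blank uninduced cells, stained alike, also exclude autofluorescence and L3B2 bleed-through.

I'd conclude that both fusions are targeted to the attachment zone region and associate with its detergent-resistant cytoskeleton. Since yeast has no such structure, Cdc5 probably carries conserved features that trypanosome partners recognize, so a uniquely trypanosomal targeting sequence isn't required. Whether the two use the same partner, bind equally tightly or can substitute functionally remains open.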